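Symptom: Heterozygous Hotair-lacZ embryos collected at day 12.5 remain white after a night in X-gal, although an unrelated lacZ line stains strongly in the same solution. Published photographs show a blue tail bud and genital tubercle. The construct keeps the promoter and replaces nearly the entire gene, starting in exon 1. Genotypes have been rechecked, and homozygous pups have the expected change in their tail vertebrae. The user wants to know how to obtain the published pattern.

The start in exon 1 is the clue. This near-complete Hotair replacement causes the vertebral phenotype but fails to report despite its promoter, so longer staining is unlikely to help. The faithful pattern comes from an allele starting in exon 2. Compare your breakpoints with those of the photographed allele, and confirm the RNA in stage-matched wild types. If it is present, map it by in situ hybridization or obtain the exon 2 line, keeping yours as the surer null. Validated exon 1 reporters at other genes need no redesign.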